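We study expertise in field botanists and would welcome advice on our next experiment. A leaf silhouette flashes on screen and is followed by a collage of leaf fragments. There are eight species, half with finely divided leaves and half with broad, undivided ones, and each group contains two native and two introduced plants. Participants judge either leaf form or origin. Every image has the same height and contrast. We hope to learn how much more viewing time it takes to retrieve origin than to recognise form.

The most valuable preparation is to make all eight leaves equally easy to detect. Finely divided leaves may melt into the collage while broad ones stand out. A botanist who notices no leaf can then say "divided" and beat chance. Origin offers no equivalent shortcut, so it would seem slower even if it were not. Uniform image settings and a pilot on average accuracy would both leave this intact.

1. Ask pilot participants simply whether a leaf was there. Use the real collage, jitter its position, and omit the leaf half the time. Shuffle all species across onset intervals running from chance to near-perfect detection.
2. For every person, species and interval, find d′ = z(hit rate) − z(false-alarm rate), drawing false alarms from the common blanks. Bootstrap the uncertainty.
3. Rank the species at intervals where detection is partial. See whether the faintest share a form or an origin.
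4. Change the contrast of individual images, rebuild the collage or substitute species, and repeat the pilot. The leftover advantage is (c − 0.5)(b − a)/2, where a and b are the probabilities of seeing divided and broad leaves and c is the share of unseen trials called "divided". A visibility gap of 0.08 can thus add up to two percentage points. Stop when this is minor relative to the effect you expect.
5. Use each image's final settings in both tasks, at shared intervals where neither is at floor or ceiling. Include a detection block and tabulate errors by species.
6. Fit each botanist with s = 1 − exp(−(interval/α)^β) and accuracy s + (1 − s)g, where g is the probability of guessing that species' correct answer in that task. Keep β common and give blanks their own curve. Use AICc to compare an α for each species with an α for each task. If the species version wins, you cannot assume that origin takes longer.

Support for this approach is slim, so let your detection block verify the match. It will not equate the details each judgement needs, and if accuracy dips at middle intervals you will need another curve.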